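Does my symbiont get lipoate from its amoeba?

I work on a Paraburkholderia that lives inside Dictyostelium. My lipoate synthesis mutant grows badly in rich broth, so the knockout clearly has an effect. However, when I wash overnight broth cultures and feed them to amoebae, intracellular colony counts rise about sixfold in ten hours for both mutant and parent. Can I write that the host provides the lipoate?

Best answer: Not yet. Sixfold is under three doublings, which a reserve eight times the intracellular minimum could support. Broth can supply lipoate, and enzyme-bound lipoate survives washing. An amount that is inadequate in broth may be plenty inside an amoeba.

Repeat the assay with a depleted inoculum. Confirm the requirement in defined medium, then lower lipoate until yield drops while the cells remain viable. Prepare mutant and parent in that medium with low and ample lipoate. Test all four with and without lipoate added back, titrating that dose separately because it may need to be much higher. Calculate log2(final count/count after entry), score entry separately, and sample well past ten hours.

A defect confined to the depleted mutant and reversed by lipoate points to a masked need for synthesis. Failed rescue could mean starvation damage, poor delivery or a role for an intermediate. Pursue host supply if depleted cells match the parent over many generations. The precedent is one cofactor in one species, so let these controls decide your case.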